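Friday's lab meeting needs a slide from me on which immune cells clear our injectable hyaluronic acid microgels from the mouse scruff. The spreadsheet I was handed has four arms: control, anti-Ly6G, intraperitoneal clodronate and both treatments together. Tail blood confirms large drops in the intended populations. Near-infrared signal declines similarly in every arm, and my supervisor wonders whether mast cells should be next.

Before chasing another lineage, have we actually silenced either of these? Blood cannot tell me. Clodronate may spare implant macrophages, and sparse incoming neutrophils may oxidize the gel perfectly well. Even the combined arm shows neither dispensability nor compensation. My slide will say "unresolved" and propose two priorities.

One is removing the oxidative burst, using gp91phox-deficient animals against sex- and background-matched controls. The other is irradiation with stem cell transplantation, harvesting microgels during any stall and again as clearance starts. Persistence in the mutants, plus clearance restarting with neutrophil arrival, would point to functional neutrophils as key players.

For both, I will scale signal to an early image and record plateau length and time to half signal. Oxidized alginate will check that irradiation leaves hydrolytic breakdown alone. I also want treated-to-control explant counts for both lineages, early and around the control half-life, with intracellular Ly6G staining.

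I should add a footnote that these interventions reach other phagocytes. Pinning the effect specifically on neutrophils would take a deletion confined to them or rescue with normal ones.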